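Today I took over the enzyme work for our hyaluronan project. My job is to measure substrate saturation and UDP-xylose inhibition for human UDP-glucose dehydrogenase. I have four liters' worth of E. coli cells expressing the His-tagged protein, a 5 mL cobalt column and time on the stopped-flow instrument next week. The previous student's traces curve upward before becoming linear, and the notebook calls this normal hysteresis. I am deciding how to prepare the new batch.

That upward curve is what I should expect from enzyme carrying UDP-4-keto-xylose. This E. coli metabolite holds the hexamer in its inactive state and survives salt, dialysis and gel filtration. If I simply repeat the old preparation, I will be adding one inhibitor on top of another, with the UDP-glucose Km roughly doubled and the NAD+ Km inflated far more. Neither a gel nor specific activity would warn me.

My ordinary washes will use 50 mM Na/K phosphate, pH 7.8. I will add 300 mM NaCl and 5 mM imidazole for the first, 1 M NaCl for the second and 10% glycerol for the third, reaching baseline each time.

The wash I cannot skip comes next: **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. I will make 100 mL to start with, but let the end of the 260 nm peak tell me when to stop. I must not add glycerol out of habit, since it ties up borate and lowers the pH. Then I can elute with 300 mM imidazole in phosphate and dialyze.

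For proof, I will scan imidazole-free protein at around 7 mg/mL, boil it for one minute, cool, spin and rescan the supernatant. At 1 cm, molar nucleotide is supernatant A262 / 9,820, and molar subunits are (original A280 − supernatant A280) / 50,600. Unless their ratio is close to zero, I need a longer wash.

My first shots at 340 nm will contain 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The lag should be absent, returning after five minutes of preincubation with 1 µM UDP-xylose. Mild negative cooperativity for NAD+ should persist.

For inhibition, I will take rates after the lag and before 10% substrate depletion. I will fit at least three saturation curves globally to the Hill equation, with apparent Km = Km(1 + [I]/Ki) and separate Hill coefficients, expecting a Ki around 0.4 µM.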